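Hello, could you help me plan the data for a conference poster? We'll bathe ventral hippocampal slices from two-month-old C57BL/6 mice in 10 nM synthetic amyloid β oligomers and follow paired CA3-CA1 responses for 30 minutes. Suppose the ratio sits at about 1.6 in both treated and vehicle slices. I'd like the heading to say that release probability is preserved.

That heading needs imaging, because this dose can increase CA3-CA1 release while the ratio holds still. Outcomes vary by lab and dose, so check your own tissue.

Label vesicles with FM1-43 in treated and vehicle slices, then destain at 10 Hz with a frame every 15 seconds. A shorter half-life indicates greater release. Use ratios in 100 µM cyclothiazide only for corroboration, giving it to both groups and keeping time-matched slices without it. Put the destaining curves in your central panel and write the heading from them.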